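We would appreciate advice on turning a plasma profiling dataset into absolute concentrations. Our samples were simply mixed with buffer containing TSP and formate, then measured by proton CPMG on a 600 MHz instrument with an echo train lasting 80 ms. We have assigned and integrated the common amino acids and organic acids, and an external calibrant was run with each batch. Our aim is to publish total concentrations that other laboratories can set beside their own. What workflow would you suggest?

You will need peak widths as well as integrals. Metabolites that spend time on plasma proteins lose signal during CPMG, so even well-calibrated areas commonly fall short by up to 30%, and lysine by up to half. Under fast exchange, a greater loss comes with a broader surviving line. Your existing spectra therefore contain the information for a correction.

First, convert areas to visible concentrations using the external calibrant, allowing for dilution. Leave TSP out of this, as albumin binds it.

Next, record well-shimmed standards of your metabolites plus formate without protein. Keep the buffer, temperature and apodization identical to those used for the plasma.

Then choose one resolved line per compound and fit its full width at half maximum, in Hz, in the standards and every sample. Include formate, which stays unbound and reveals differences in shimming. Separate multiplets and overlaps by deconvolution, and look at each fit, because being off by 0.1 Hz changes the answer by about 6% of the visible value.

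Now calculate these quantities for every metabolite, sample by sample:

Shim = sample formate width − standard formate width

Excess = sample metabolite width − standard metabolite width − Shim

Total = Visible × (0.567 × Excess + 0.9984)

An excess of 0.30 Hz would raise 200 µM to about 234 µM. Revisit the fit or reference if an excess is clearly negative. The factor already covers T₂ loss, so do not correct that again, but it does not address incomplete T₁ recovery.

Finally, test the workflow on certified reference plasma, since these empirical coefficients come from one instrument with your field and echo time. Agreement to about 10% is realistic.

Publish the values as linewidth-corrected estimates. Omit totals for slowly exchanging or badly overlapped compounds and for strong binders that disappear, as tryptophan can. Mention that branched-chain amino acids may still read low.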